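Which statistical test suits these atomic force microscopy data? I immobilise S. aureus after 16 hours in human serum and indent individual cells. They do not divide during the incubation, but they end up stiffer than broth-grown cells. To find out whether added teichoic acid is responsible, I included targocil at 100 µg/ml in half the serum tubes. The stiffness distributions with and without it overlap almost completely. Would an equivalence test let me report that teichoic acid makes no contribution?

An equivalence test would show that the two samples have similar stiffness, but they may also contain similar amounts of teichoic acid. Targocil blocks export in growing cultures, yet in serum even 128 µg/ml can leave the D-alanylated polymer above broth levels. Nobody has established why, and your cantilever cannot tell you whether the drug worked.

Repeat with two inhibitors of the first enzyme, TarO, in separate tubes from time zero: tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml. Treat these as starting doses, since they have been checked in few conditions. Run targocil, untreated serum and exponential broth samples alongside, keep to one serum batch, and plate to rule out killing.

Split each sample between microscopy and chemistry. From equal cell numbers, measure teichoic acid by native PAGE with alcian blue and D-alanine by enzymatic assay. Work out (inhibitor − broth)/(serum − broth) for both.

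Apply your test only where those fractions approach zero, with independent cultures as replicates. Also measure peptidoglycan, because tunicamycin could change stiffness through that polymer.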